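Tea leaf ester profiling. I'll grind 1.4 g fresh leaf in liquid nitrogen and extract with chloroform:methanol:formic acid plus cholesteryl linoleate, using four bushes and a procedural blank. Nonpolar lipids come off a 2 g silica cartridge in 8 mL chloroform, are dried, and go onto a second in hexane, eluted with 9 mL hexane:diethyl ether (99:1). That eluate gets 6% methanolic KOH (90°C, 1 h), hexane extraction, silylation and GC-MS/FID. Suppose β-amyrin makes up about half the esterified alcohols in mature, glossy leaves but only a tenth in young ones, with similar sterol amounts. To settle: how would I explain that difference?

If this result were wrong despite a clean blank and good standard recovery, the likeliest hidden step would be the second cartridge. Mature leaf wax can be rich in free β-amyrin, which will pass through the first cartridge in chloroform. After hydrolysis you could not distinguish it from esterified β-amyrin, and cholesteryl linoleate only shows that esters were recovered.

However, the free hydroxyl holds β-amyrin on silica far more strongly than its esters. It normally needs something like 10–20% ether in hexane to elute promptly, whereas you are using only a few bed volumes of 1%. Your load should be roughly a few tens of milligrams at most, within the capacity of a cartridge that size, and drying removes the stronger solvent. Explaining half of the recovered alcohols would require substantial breakthrough, which is unlikely here. Silylating an unhydrolysed aliquot would confirm this cheaply.

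The other possible trap is that a percentage can rise because other components fall. Similar sterol amounts argue against that, provided they are expressed on the same basis, but phytol and fatty alcohols also contribute, so check β-amyrin directly against the internal standard. If the other alcohols stay constant, going from a tenth to a half means about a ninefold increase.

I would explain the difference as real accumulation of β-amyrin esters as the leaf matures, against a fairly steady sterol ester pool. The likeliest setting is the developing cuticle, since triterpenoids and their esters are common wax components and your whole-leaf extraction includes that wax. This fits the glossy mature leaves, although it does not show that the esters cause the gloss or establish where they sit. To locate them, briefly dip intact leaves in chloroform and run the wash and the remaining tissue separately through the same procedure.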